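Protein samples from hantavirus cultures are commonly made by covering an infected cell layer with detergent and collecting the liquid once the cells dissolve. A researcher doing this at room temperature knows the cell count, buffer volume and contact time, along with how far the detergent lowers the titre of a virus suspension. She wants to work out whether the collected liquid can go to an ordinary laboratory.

Each well contains free virus F and cell-associated virus C, so survivors total aF + bC, where a and b are the respective surviving fractions. Suspension titres measure only a. Denaturing power cannot supply b either, since monolayers can remain infectious after 30 minutes in 1% SDS, while milder 0.5% NP-40 appears effective on limited evidence. It follows that she must test infected cells, starting with NP-40, at maximum load and minimum volume. She should remove detergent, confirm that spiked virus still grows, culture for at least 7–9 days, and assay supernatants for immunostained plaques. Release requires uniformly negative replicates and biosafety approval.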